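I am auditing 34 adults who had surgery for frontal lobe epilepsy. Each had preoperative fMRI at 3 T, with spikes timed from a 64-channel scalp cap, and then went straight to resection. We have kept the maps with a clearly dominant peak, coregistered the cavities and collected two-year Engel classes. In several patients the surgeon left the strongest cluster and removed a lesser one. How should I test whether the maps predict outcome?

The usual approach predicts failure whenever the strongest peak is spared, and its weakness is that it trusts the ranking of clusters. That matters when patients are scanned with intracranial electrodes in place. The contacts attenuate nearby signal and may demote the true focus, so a spared maximum with a resected weaker cluster has to be called indeterminate.

Your spikes came from a scalp cap, so there were no implanted contacts to disturb the ranking. Go ahead with the usual analysis.

Fix your concordance rule before looking at outcomes. For example, call a map concordant if its strongest peak is inside the cavity, or within 2 cm with its cluster overlapping the cavity. Call the rest discordant, including those where only a lesser cluster was removed. Cross these labels with Engel I–II versus III–IV, run Fisher's exact test, and give predictive values with confidence intervals.

Results differ between centres, so check how often your own discordant patients did poorly, and whether the labels hold at neighbouring thresholds.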